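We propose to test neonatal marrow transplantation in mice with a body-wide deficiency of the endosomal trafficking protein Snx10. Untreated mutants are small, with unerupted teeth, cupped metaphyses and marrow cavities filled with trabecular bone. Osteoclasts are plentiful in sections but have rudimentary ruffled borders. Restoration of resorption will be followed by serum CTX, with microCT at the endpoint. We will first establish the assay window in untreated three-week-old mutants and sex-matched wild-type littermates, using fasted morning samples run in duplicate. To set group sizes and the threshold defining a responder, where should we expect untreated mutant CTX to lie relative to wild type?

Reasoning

Marrow cavities filled with bone, unerupted teeth and rudimentary ruffled borders indicate osteoclasts that form but resorb poorly. The natural prediction is low CTX that rises after transplantation. Fasted morning sampling and matched littermates control feeding, time of day, age and sex, while duplicates limit analytical noise.

These mutants, however, lack Snx10 outside the skeleton too. The protein also functions in the stomach, where deficiency impairs acidification and hence calcium absorption. Unerupted teeth may worsen nutrition around weaning. The cupped metaphyses are telling, since they suggest rickets superimposed on osteopetrosis. The mutants are therefore likely to be hypocalcemic, with much higher parathyroid hormone than their littermates.

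That changes what CTX means. It reflects collagen fragments released across the whole skeleton, rather than the competence of each osteoclast. Numerous, strongly stimulated cells on a greatly enlarged surface of poorly mineralized matrix could release substantial amounts, especially as unmineralized collagen needs no acid demineralization before cleavage. Serum CTX could thus be high while clearance of mineralized bone still fails. Transplantation would replace the osteoclasts without correcting the stomach, so even the direction of change after successful treatment is uncertain.

Untreated mutant CTX should provisionally be expected at or above wild type, quite possibly clearly elevated. Elevation is only a moderately confident prediction, but a low baseline is too doubtful to support a power calculation, and a rise toward wild type should not define a responder. Group sizes and response should instead rest on microCT bone volume fraction and reopening of the marrow cavity. The planned pilot should include serum calcium and parathyroid hormone, so that CTX can be interpreted as a secondary measure.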